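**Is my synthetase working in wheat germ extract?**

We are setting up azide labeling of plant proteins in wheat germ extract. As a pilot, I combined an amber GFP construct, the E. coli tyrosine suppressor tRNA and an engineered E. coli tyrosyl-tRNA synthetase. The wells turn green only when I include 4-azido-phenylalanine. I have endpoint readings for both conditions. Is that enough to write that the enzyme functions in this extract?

**Best answer**

Every well you describe contains the synthetase, so you have not tested whether it is needed. That matters with this amino acid and tRNA. In tobacco BY-2 lysate, they can produce reporter with no engineered enzyme, apparently because plant synthetases do the charging. That signal also vanishes without the azide. The evidence is slim, the host enzyme is unidentified, and wheat may behave differently, so check directly.

1. Prepare replicates of the full mixture, a mixture missing only synthetase, and one missing only the analogue. The second answers your question, while the third detects readthrough with natural amino acids. Add a no-template blank and GFP lacking the amber codon.

2. Use purified enzyme. Carrying over lysate that is still expressing it can cost nearly all your yield, probably by competing for expression machinery. BY-2 starting points are 1–5 µM enzyme, 5 mM analogue and 25–75 nM PCR-generated tRNA template, which may need adapting for wheat.

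3. Deduct the blank, then label the full mixture C, the synthetase omission H and the uninterrupted GFP R. Overall suppression is C/R, the extract alone gives H/R, and adding enzyme gains (C − H)/R. Since both routes use the same tRNA and ribosomes, that gain is neither a rate nor your enzyme's share of the product.

4. Write that the enzyme functions only if C beats H reproducibly. A tie or flat titration could mean inactive or masked enzyme, so do not read it as excess. If both are near R, cut the analogue or tRNA and titrate again, including zero enzyme.

5. Try a second substrate, such as O-propargyl-tyrosine if your variant accepts it, with both omission controls.

6. Confirm incorporation by click labeling or mass spectrometry, remembering that neither identifies the charging enzyme.

If H sits at background, your original comparison is adequate for these conditions. Recheck whenever the extract, tRNA or analogue changes.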